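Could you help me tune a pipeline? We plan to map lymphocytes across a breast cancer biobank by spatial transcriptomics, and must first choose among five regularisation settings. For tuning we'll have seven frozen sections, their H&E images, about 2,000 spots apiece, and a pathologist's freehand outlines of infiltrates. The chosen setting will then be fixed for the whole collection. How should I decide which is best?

You will be optimising against a record of what one person happened to pick out. Tuning rewards agreement with the target, gaps included, so an incomplete target can steer a system towards reproducing its author's blind spots.

Your target is the set of outlines, and these can leave out whole dense infiltrates. If you call everything outside them negative, a setting that reveals an omitted infiltrate will look noisy. You could choose the one that suppresses it, and then undercount lymphocytes throughout the biobank.

Check the labels before tuning. Run all five settings and collect, from each, the unmarked spots whose estimates exceed that slide's upper quartile by more than 1.5 times the interquartile range. Include slides on which nothing is drawn. Mix the pooled candidates with equally many random spots and some annotated ones, and ask a second pathologist to grade spot-sized crops as low, middle or high, knowing neither their source nor their estimates. Decide in advance which grade means positive.

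Candidates that grade above the random spots and like the annotated ones point to omissions, whereas those that grade like random spots are probably real errors. Then compare settings using the original labels, labels corrected for the reviewed spots, and labels with disputed spots removed. Declare a best setting only if it wins all three ways.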